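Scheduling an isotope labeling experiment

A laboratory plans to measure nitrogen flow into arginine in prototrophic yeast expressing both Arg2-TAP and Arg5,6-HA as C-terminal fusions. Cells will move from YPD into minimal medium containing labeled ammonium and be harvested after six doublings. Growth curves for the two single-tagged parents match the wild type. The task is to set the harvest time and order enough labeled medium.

Order nothing until the double-tagged strain has grown without arginine. These individually tolerated tags can jointly cause auxotrophy, so six doublings may never come. Precursor cleavage should spare the Arg2-binding kinase a tag, but such reasoning cannot establish that an enzyme assembly works.

Because the evidence is limited to plates, test washed cells in unlabeled minimal medium, with and without 1 mM arginine, beside both parents and wild type. Calculate doublings as log2(final OD / starting OD), then redilute to exclude growth on reserves. Repeat for each genotype, since tolerance varies. Retag a failing strain, because supplementation suppresses the flux being measured.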